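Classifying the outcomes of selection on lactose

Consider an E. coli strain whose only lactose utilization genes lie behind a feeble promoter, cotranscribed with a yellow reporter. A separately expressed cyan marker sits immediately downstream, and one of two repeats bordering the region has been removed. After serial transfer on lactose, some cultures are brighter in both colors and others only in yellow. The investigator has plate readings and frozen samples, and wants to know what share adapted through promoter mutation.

Measure the dosage of the selected genes directly, and sequence their promoter, before assigning any yellow-only culture to a class. A rise in cyan is evidence of amplification, whereas steady cyan leaves the question open.

Cyan contributes nothing to growth on lactose. A duplication ending just before it is therefore fully favored. Such duplications need no flanking repeat, and once formed they provide the homology for further expansion. Duplications in general arise at 10^-6 to 10^-2 per cell per generation, compared with about 10^-10 for a given substitution, so even unusual ones can prevail when few substitutions help. They may be a small share of all cultures and still make up most of the yellow-only class.

Begin by streaking each candidate and taking both a bright colony and an ancestral-looking one. Limit growth without selection, during which arrays collapse. Perform qPCR within a selected gene and at a distant single-copy reference. For efficiencies close to 100%:

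ΔΔCt = (target Ct − reference Ct) in the clone − (target Ct − reference Ct) in the ancestor

Copy number = 2^(−ΔΔCt)

Replicates of the ancestor show what range counts as one copy. Sequence each clone's promoter, then measure yellow fluorescence under nonselective conditions, where growth is comparable. Divide the background-corrected fold increase by copy number. In an amplified clone, a quotient near one means dosage explains the gain, and a clearly larger one suggests an additional mutation. A clone with one copy and an unaltered promoter remains unclassified pending a search for upstream and trans-acting changes. Verify promoter mutations by reconstruction in the ancestor, and amplification endpoints by junction sequencing.

The balance depends on the starting promoter and the selection, and yellow-only cultures can indeed be promoter mutants. Amplification may fail if doubling a very low baseline brings no benefit. To anticipate the outcome, plot growth on lactose against inducible expression. Early saturation lets amplification suffice and hold back promoter mutants, while greater demand allows both together. These expectations rest on limited, short-term evidence, so determine the shares afresh for each construct.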